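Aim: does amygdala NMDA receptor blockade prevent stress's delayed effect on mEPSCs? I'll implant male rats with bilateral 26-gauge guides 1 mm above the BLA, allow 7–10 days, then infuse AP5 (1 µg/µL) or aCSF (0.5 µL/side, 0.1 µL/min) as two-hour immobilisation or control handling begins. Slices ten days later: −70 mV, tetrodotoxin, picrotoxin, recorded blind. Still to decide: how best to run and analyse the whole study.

AP5 blocks NMDA receptors during stress and clears long before recording, so day-ten AMPA mEPSCs report lasting synaptic change. Could cannulation or infusion distort that? The guides stop above the BLA, recovery is adequate, and every group receives the same small, slow infusion, so injury is unlikely to explain a drug-dependent difference.

Randomise rats to four groups, crossing stress or handling with AP5 or aCSF. Start with roughly 8–10 rats each, refined by power calculation, and record several principal neurons per rat. Verify placements blind. Analyse frequency primarily and amplitude secondarily, nesting cells within rats, and test the stress-by-drug interaction. Prevention means stress raises frequency with aCSF, while AP5 significantly reduces that rise towards zero.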